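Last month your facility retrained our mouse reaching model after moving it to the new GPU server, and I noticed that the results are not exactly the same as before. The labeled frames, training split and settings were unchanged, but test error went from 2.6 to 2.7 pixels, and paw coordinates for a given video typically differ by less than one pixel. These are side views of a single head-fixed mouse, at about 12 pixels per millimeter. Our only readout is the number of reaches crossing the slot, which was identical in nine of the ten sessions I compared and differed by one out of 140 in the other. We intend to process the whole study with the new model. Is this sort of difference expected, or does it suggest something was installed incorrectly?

Yes, that sort of difference is expected, and nothing you describe suggests a faulty installation. Training involves randomness in the starting weights of some layers, the order of the images and their augmentation. Different GPUs and library versions also do their arithmetic slightly differently. Even two runs on the same machine usually give slightly different models.

At your scale, the 0.1 pixel change in test error is about 0.008 mm, and the coordinate differences are under 0.1 mm, well within either model's error against your labels. One reach in 140 is what you would expect when a paw just grazes the threshold. An installation problem would typically produce crashes, much larger errors or visibly wrong tracking.

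Go ahead with the new model, and keep the study consistent in three ways:

1. Run every session through it, including those already analyzed, with the same confidence cutoff, filtering and slot boundary.
2. Archive the trained weights, configuration and software versions, since retraining will not recreate this exact model.
3. Save your comparison of the ten sessions, which makes a useful sentence in the methods showing that reach counts are robust to retraining.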